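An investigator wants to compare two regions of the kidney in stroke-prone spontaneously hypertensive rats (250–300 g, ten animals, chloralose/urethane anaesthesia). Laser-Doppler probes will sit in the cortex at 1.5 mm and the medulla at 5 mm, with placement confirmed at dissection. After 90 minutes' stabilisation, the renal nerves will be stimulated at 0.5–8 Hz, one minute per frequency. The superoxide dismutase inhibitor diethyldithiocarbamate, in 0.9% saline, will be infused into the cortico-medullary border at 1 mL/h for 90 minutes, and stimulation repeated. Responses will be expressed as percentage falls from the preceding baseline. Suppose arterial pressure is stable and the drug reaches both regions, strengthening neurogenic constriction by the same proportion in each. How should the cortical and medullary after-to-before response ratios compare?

My first thought is that each region serves as its own reference. Laser-Doppler units are arbitrary and the medulla usually responds less to nerve stimulation than the cortex, but percentage falls remove the probe's scale, and the after-to-before ratio removes the region's starting responsiveness. I need something that changes unequally between the two runs to upset that.

Could the saline do it? A total of 1.5 mL sounds large beside a kidney weighing roughly a gram, and it might raise interstitial pressure or dilute the red cells near a probe. But it arrives at only about 17 µL/min, against a renal blood flow of several millilitres per minute, and it drains continuously through vessels, lymphatics and urine. Any modest, steady shift in perfusion is largely absorbed by taking a fresh baseline. To mislead me, the saline would have to alter nerve responsiveness substantially and mainly in one region. That would probably take real swelling or damage around a probe, which is unlikely at this rate and can be looked for at dissection.

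I also wonder about a ceiling, since flow cannot fall by more than 100%. If the cortex already loses most of its flow at 8 Hz, stronger constriction has little room to show, and its ratio will be compressed more than the medulla's. That could matter at the top of the range, but much less where the falls are modest and clearly above noise.

So I expect the cortical and medullary ratios to be about equal, and both above one. For illustration, a 1.5-fold enhancement would take a cortical fall from 20% to 30% and a medullary fall from 10% to 15%. I would base the comparison on the submaximal frequencies, and would not read a smaller cortical ratio near maximal constriction as regional selectivity.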